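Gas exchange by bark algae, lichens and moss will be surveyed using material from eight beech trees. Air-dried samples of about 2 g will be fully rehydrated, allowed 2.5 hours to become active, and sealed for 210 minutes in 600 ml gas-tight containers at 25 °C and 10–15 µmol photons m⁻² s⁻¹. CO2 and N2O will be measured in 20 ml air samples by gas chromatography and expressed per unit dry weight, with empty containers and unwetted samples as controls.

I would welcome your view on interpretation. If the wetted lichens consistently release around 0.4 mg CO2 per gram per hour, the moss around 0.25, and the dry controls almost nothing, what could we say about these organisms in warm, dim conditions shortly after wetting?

I'll start with how much gas accumulates. Two grams of lichen releasing 0.4 mg per gram per hour for 3.5 hours gives 2.8 mg of CO2, or about 1.6 ml. In 600 ml, that adds roughly 2,600 ppm, while the moss adds roughly 1,600 ppm. Could that suppress metabolism? Substantial respiratory inhibition generally needs CO2 at several percent or more, and I reach only 0.2–0.3%. Oxygen falls from about 21% to 20.7%, and the carbon spent is under 0.1% of dry mass, so neither air nor reserves should run out.

The extra CO2 could instead help photosynthesis, especially in waterlogged thalli, but light limits that. If I assume 30 cm² of illuminated material, it receives roughly 130 µmol of photons per hour, enough to fix perhaps 3–6 µmol of CO2. Net release is about 18 µmol per hour for the lichens and 11 for the moss. Enrichment would change only a fraction of that smaller photosynthetic term, so it might trim the rates but would not explain or reverse the release.

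I also wonder about the respiratory burst after rewetting. Its sharpest phase should be over by 2.5 hours, although some elevation may persist. That matters for extrapolating to long-hydrated material, but it is part of the period you are asking about.

I would therefore conclude that wetting restores metabolism in organisms that are nearly inactive when dry, and that at 25 °C in this dim light, respiration exceeds photosynthesis. Both are below their light compensation point and losing carbon, with the lichens losing about 1.6 times as much per gram, plausibly reflecting their large fungal component. These are net rates, including associated microbes, for 2.5–6 hours after wetting. They do not imply that photosynthesis is absent or that the organisms lose carbon over a season in the forest.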